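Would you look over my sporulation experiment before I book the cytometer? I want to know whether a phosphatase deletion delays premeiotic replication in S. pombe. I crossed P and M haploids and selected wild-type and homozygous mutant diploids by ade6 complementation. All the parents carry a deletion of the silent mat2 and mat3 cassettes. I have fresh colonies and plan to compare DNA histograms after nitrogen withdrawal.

The usual approach is to starve Ade⁺ diploids and compare their bulk profiles, and its weakness is that adenine selection does not stabilize mat1. With ordinary h⁺ and h⁻ parents, some cells mate or express only one mating type, probably through switching, and can create misleading peaks. That calls for H1Δ17 parents with a different resistance marker linked to each mat1 allele.

Your parents, however, lack mat2 and mat3. Switching copies information from those cassettes into mat1, so your strains already cannot switch. Go ahead with the diploids you have.

1. Start several independent cultures of each genotype from your fresh colonies. Avoid crowded or old plates, where diploids may already be sporulating.
2. Inoculate at OD600 0.025 in minimal sporulation medium with nitrogen. Leave out adenine to maintain selection, and omit amino acids provided the strains need none. Grow overnight to 0.3–0.5.
3. Wash three times with nitrogen-free medium and resuspend at OD600 0.5, so that all cultures begin starvation alike.
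4. Fix an aliquot in 70% ethanol immediately, then hourly for about ten hours and again at 24 hours. If available in this background, run mei3Δ to mark 2C arrest and mei4Δ to show replication without spore formation.
5. Digest RNA, stain DNA and collect the profiles with identical settings. Exclude clumps, which would add false high-DNA events.
6. Score nuclei, septa and asci under the microscope. Wild type should sporulate within a day, and a 4C signal by itself does not demonstrate meiosis.
7. Plot the 2C and 4C fractions over time. Growing diploids are mostly in G2, so measure the return to 4C after starvation has produced a 2C population.

Starvation gives only moderate synchrony, so judge whole curves across cultures. If the mutant consistently leaves 2C later than wild type, you can report delayed premeiotic replication.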